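Dear student,

Things that coincide on the one scale we measure get counted as the same thing. Water analysts meet this with a demethylated form of the algal toxin microcystin-LR. Isomers lacking a different methyl match its mass, retention time and usual fragments, so its concentration reads high. Only fragments that reveal which methyl is absent tell them apart.

Sequencers meet it in tissue infected with the virus LCMV. Viral RNAs of 21 to 23 nucleotides are tallied as antiviral interfering RNAs, but other fragments, probably from messenger RNA ends, overlap that range. An extra G at their start gives them away. Both problems yield to a feature on which the rivals differ.

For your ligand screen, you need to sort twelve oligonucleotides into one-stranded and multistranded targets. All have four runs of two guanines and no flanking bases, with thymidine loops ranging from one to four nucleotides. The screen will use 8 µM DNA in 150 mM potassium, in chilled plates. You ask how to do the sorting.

It would be natural to draw a line across a native gel at the unfolded position, but a single cutoff groups together everything that falls beyond it, for whatever reason. The slow zone would be your retention peak or length window, multimers its expected contents, and certain monomers the intruders. You would overcount strands, and might credit a ligand with preferring multimers when it binds a monomer.

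A two-tetrad chair with anticlockwise loops is one strand, yet that topology carries it behind unfolded DNA on cold 20% gels. You have no single tag like the extra G, so combine evidence. After two weeks of cold equilibration, take imino spectra. Several peaks above 12.0 ppm indicate monomer, while multimers fall mostly below 11.7 ppm. Don't just count eight peaks, since symmetric dimers also give eight. In D2O, monomers lose everything at once, but multimers keep some signals overnight. For mixtures, dilute DNA and potassium tenfold, separately, to see monomer peaks gain ground. Because NMR at 400 µM overstates association in your plates, check for melting hysteresis near 8 µM, at 295 nm and 0.2°C per minute, before listing any target as multistranded.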